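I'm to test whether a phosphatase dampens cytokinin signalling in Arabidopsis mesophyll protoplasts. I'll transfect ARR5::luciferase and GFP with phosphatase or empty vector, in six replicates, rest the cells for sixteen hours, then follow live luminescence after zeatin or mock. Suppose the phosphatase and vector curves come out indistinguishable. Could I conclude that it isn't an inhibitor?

Uneven transfection is the obvious worry, but GFP lets me correct for that. What bothers me more is that my readout is being manufactured long before the stimulus arrives. A stock of old signal can bury a fresh increase, and I can't see an increase shrink if I can barely see it at all.

In suspension-culture protoplasts, an overnight rest raises basal light and hides most induction, probably through accumulated luciferase. Even fresh ones respond weakly with this reporter alone. If leaf cells do likewise, a real inhibitor would look inactive, so I couldn't clear the phosphatase.

That is only a suspicion for mesophyll, so I'll pilot starts at six, eight and sixteen hours, with and without 1 µg of plasmid for the B-type regulator ARR2 per 200,000 cells. Six hours plus ARR2 is what works in suspension cells. I'll add 1 µM zeatin an hour into each run, and test the phosphatase wherever the integrated zeatin-minus-mock signal is largest relative to scatter.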